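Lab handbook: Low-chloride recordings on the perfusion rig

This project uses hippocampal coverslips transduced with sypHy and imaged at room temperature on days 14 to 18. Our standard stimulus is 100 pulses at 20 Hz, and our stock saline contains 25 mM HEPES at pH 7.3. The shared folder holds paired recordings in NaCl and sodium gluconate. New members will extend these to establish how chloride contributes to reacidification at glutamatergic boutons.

1. **Prepare chloride, gluconate and methanesulfonate salines, each at 5 and 25 mM HEPES.** This step matters most. Buffer carried into vesicles influences their final pH when chloride is low, so pairs with identical HEPES can still mislead. Gluconate in our stock can leave a plateau that disappears with less HEPES or with non-buffering methanesulfonate. Keep all six even if you calculate that gluconate binds few protons, since its buffering may not be the whole explanation.

2. **Do not substitute iodide.** Many chloride conductances let it through.

3. **Label with luminal VGAT antibody.** GABAergic boutons need their own analysis because the same behaviour cannot be assumed.

4. **Open the test solution line shortly before recording.** Long exposure can alter the cytosol.

5. **Normalise from baseline to the final pulse, then fit an exponential with free plateau P.** Responses are smaller after substitution, and forcing the fit to zero would conceal incomplete recovery.

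6. **Repeat with a fast switch to pH 5.25 MES saline immediately after the train.** Capture about 5 frames per second and fit the protected fluorescence. This separates acidification from retrieval. Look for a control time constant near 5 seconds.

7. **Record a quench without stimulation.** It reveals the background and how quickly the rig exchanges solution.

8. **Convert internal plateaus to pH.** With f(x) = 1/(1 + 10^(1.35 × (7.09 − x))), take q = f(5.6) + P × [f(7.3) − f(5.6)] and pH = 7.09 − log10(1/q − 1)/1.35. Acid resistance justifies this conversion but does not identify the cause.

9. **Claim only effects that hold across substitutes and buffers.** Persistent slowing with a removable plateau means that chloride speeds acidification while buffering governs the plateau. The supporting evidence is slim, so inspect all conditions. If every low-chloride bath leaves a plateau, follow up retrieval, free calcium and an actual requirement for chloride.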